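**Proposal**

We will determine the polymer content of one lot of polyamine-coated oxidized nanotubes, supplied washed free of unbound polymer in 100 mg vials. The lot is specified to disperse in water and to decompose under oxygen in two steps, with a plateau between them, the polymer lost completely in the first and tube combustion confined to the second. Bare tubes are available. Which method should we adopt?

**Review**

Free polymer need not concern us, given the washing. The obvious method, thermogravimetry, treats a bulk loss as one component, and would read high if another disappeared simultaneously. Sludge tests overstate biodegradation in that manner, probably by counting stuck fragments as consumed.

Polyamine-coated tubes can apparently burn together with their coating, doubling or tripling the estimate and making nitrogen analysis necessary. That error needs the two losses to overlap. Here they are separate in the coated lot itself, which bare-tube stability alone could never establish.

Use ordinary oxidative thermogravimetry. Dry the sample, read the first step through to the plateau, correct for the bare tubes' loss over that range, and report the result as polymer.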